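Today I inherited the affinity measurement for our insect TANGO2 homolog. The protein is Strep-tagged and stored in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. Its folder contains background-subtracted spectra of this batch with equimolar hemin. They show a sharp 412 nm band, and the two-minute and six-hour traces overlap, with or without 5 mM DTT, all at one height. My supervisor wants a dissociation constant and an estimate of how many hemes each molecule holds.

My first decision is how long the tubes should sit. Brief incubations fail in this family when ferric hemin takes hours to produce a Soret band, or when reductant is needed to bring out the full signal. In that situation I would have to follow reduced and unreduced samples through the day before choosing conditions. Here the band is already at full height after two minutes, and DTT adds nothing. An ordinary titration in the storage buffer will do.

1. I will dissolve hemin freshly in DMSO and check the protein concentration, since the stoichiometry depends on it.
2. I will make separate tubes of 10 µM protein with hemin from 0 to 30 µM, spacing the points closely around 10 µM and keeping DMSO constant.
3. I will prepare a protein-free partner for every hemin concentration. The tube without hemin supplies my protein-only control.
4. I will leave them all for ten minutes at 20 °C in the dark, then record 300–600 nm spectra against buffer.
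5. I will subtract the two controls from each mixture to obtain ΔA at 412 nm.
6. I will fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), where P is total protein, H is total heme, and S = P + H + Kd. This form accounts for the protein taking up an appreciable share of the added heme.
7. I will repeat the series and inspect the residuals. Saturation around 10 µM would suggest one heme per protein, although a gently rounded curve would define that ratio poorly.
8. I will run a nonbinding protein through the same treatment and seek confirmation by tryptophan quenching, corrected for the light that heme absorbs.

I will label the Kd as apparent and state the buffer and incubation time. Whether the protein carries heme inside the insect's cells remains a separate question.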